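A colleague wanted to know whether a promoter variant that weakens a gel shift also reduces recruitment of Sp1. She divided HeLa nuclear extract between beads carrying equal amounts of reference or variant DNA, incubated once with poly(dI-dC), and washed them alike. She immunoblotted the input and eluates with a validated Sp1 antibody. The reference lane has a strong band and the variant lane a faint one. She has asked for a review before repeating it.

The design suits the question. A single parallel pull-down becomes unreliable when an unknown factor must be picked out of a mass spectrometry list. Sticky proteins then supply a mass of rival candidates, and the real one may be rejected for also appearing in the control. Passing each supernatant onto fresh beads of the opposite type is meant for that situation.

Here the readout is an antibody against one protein chosen in advance. Other proteins on the beads do not show up as candidates, and the faint variant band is simply part of the measurement. Depleting the control beforehand would actually spoil the comparison, because both DNAs must be offered the same amount of Sp1.

She should repeat the experiment as it stands with independent extracts, keep the signals within the linear range, and report the ratio of variant to reference recovery. A lane from DNA-free beads would show how much signal comes from the support. If the difference holds, she can conclude that the variant reduces Sp1 recruitment in extract.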